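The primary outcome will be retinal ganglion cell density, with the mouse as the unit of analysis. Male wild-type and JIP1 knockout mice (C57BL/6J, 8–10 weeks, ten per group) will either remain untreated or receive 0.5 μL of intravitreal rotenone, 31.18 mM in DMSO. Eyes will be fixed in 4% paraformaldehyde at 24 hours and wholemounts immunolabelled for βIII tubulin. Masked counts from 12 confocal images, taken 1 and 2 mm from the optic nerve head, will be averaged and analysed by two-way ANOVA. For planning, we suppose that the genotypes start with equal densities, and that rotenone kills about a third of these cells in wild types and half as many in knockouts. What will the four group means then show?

Let's follow a ganglion cell from the living retina to our final count. We start with equal densities and call that level 100. We then inject about 16 nmol of rotenone into roughly 5 μL of vitreous. Some will reflux, precipitate or enter other tissues, but our assumed killing already describes the effect of whatever reaches the cells.

The cell also meets DMSO and a needle, neither of which the untreated eyes receive. Could these cause loss that we would credit to rotenone? DMSO starts at roughly 10% once mixed, and higher near the tip, so local injury is plausible. However, it is a small, water-miscible molecule that disperses and clears quickly. To rival rotenone, it would have to kill tens of percent of the cells across our fields within a day, whereas a few percent is more plausible after a clean injection. A modest loss shared by both genotypes would lower both treated means and largely preserve their gap. Vehicle-injected eyes would tighten the attribution, but are unlikely to change the pattern.

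Next we fix and stain. A dying cell may fragment, lose its tubulin or linger as a labelled body. If many lingered looking intact, we would underestimate death at 24 hours. Counting only intact somata limits this, and a similar lag in both genotypes would shrink both losses without changing their order. Finally, we leave most of the retina unsampled, but matched eccentricities and one average per mouse keep the groups comparable.

We should therefore expect means of about 100 for untreated wild types, 100 for untreated knockouts, 67 for treated wild types and 83 for treated knockouts. Both genotypes lose cells, but treated knockouts retain about 17 percentage points more of the starting density. That partial protection is what the genotype-by-treatment interaction tests.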